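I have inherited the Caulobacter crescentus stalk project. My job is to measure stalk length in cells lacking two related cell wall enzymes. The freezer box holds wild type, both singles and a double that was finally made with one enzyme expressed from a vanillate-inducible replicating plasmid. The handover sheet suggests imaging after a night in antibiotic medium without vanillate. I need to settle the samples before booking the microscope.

Failure to recover a deletion shows only that it was hard to obtain under those conditions. This double may live without its plasmid. If I leave the plasmid in, leaked enzyme could mask a stalk defect, and selection could itself alter cell shape.

I will freeze a stock, then dilute independent cultures 1:1,000 daily in plain PYE for several days. Replica plating each passage will identify the earliest drug-sensitive colonies. PCR must confirm both deletions and the absence of the plasmid and the supplied gene.

Next I will sequence the parent, the plasmid-bearing strain and the cured isolates, because a mutation predating curing would be in every isolate. For any extra hit, I will express the intact gene and see whether growth worsens, suggesting suppression. I will also disrupt it alone in the parent and measure stalks.

Then I can compare stalks and growth across all four plasmid-free genotypes without additives. Curing may fail for this pair. Plasmid retention despite ready loss from a control, severe sickness or suppressor dependence would send me back to depletion, with residual enzyme measured.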